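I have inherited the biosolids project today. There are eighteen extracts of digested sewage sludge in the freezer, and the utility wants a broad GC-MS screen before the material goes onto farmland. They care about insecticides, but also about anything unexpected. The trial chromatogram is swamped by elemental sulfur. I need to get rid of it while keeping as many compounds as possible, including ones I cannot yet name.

My instinct is to protect the unknowns by choosing tetrabutylammonium sulfite, since EPA Method 3660B cautions that copper degrades certain pesticides. But that caution is about fine powder. Coarse granules should leave most semivolatiles, including those pesticides, at around nine-tenths of their starting level in solvent. Sulfite looks similar for a typical compound, yet its worst-recovered minority can lose half or more. In a screen, that minority matters.

I will therefore order high-purity 10–40 mesh copper. It gets concentrated hydrochloric acid, followed by three washes of ultrapure water, three of methanol and three of dichloromethane. Each extract receives half a teaspoon at a time until new granules stop discoloring, then spends the night in the fridge, with more copper if needed.

Support for this is limited to solvent spikes, and individual compounds can still fare badly. I will test a varied mixture in sludge extract in triplicate, subtract native amounts, and examine the 10th percentile of recovery alongside the median. I also need a treated blank for plasticizers and confirmation that the sulfur peak is gone.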